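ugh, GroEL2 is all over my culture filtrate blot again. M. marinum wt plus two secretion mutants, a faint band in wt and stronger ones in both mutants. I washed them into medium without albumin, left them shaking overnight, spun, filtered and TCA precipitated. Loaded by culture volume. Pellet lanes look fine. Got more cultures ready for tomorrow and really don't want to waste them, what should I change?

Your mutants are probably lysing or leaking more than wild type. A faint wild-type band is common.

Tomorrow, use cultures at OD600 0.5 to 0.8, wash gently in warm medium, and shake slowly at 30°C. Keep glucose or glycerol present and check for excess detergent. Split each culture and harvest at 4 to 6 hours and overnight, using more volume for the short incubation.

Spin twice, leaving liquid above the pellet, and filter at 0.2 µm without forcing. Load by harvest OD equivalents, since denser cultures can exaggerate the band.

Also sample straight after washing. GroEL2 there points to handling or carryover, while a later rise suggests leakage during incubation. If it persists, run a pellet dilution series to estimate how much of your substrate's signal lysis could explain.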